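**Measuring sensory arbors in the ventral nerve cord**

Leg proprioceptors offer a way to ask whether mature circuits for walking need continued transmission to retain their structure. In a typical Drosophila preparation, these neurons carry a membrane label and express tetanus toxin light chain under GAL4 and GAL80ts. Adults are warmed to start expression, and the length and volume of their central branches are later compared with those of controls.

Lost branches can reflect injury by the toxin as well as lost transmission, and inactive-toxin controls leave the two confounded. Long incubations at 30°C are therefore a poor default, especially for young adults.

Aim for the least expression that silences. Maintain animals at 17°C until roughly eight days after eclosion, transfer them to 27.5°C, and dissect about four days later.

This regimen is only a starting point drawn from olfactory neurons. Verify that output is blocked, and examine axons blind for beading or breaks. Where these occur, delay, cool or shorten the induction.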